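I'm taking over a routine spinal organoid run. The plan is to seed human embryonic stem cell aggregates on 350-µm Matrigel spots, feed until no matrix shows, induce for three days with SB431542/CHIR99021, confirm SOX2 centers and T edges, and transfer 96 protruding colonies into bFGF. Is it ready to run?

The only checkpoint tests partial progress, and partial progress is common even among eventual failures. Cholesterol can carry fly larvae with poor steroid synthesis through one moult, probably on residual enzymes, without getting them much further. My stain is an equally low hurdle: I could clear it and fill the plate with colonies that never protruded.

Waiting until the matrix disappears makes that likely. Full islands mostly become domes, generally with both markers in place, so the plan needs changing. I'll look the afternoon after seeding and induce when most spots are at least half occupied with bare patches remaining, reseeding more sparsely if I'm too late. On day three, I'll confirm protrusions in confocal side views before detaching anything.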